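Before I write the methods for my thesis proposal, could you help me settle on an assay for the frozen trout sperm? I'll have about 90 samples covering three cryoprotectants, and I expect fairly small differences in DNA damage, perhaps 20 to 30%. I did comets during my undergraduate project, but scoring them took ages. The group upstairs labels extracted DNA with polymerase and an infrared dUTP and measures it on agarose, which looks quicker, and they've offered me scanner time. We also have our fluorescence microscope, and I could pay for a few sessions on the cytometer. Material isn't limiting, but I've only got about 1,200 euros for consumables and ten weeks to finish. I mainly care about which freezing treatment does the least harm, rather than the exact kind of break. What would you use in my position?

I'd use the alkaline comet assay with automated scoring. It is well established for frozen trout sperm and fits your budget, and free software such as OpenComet removes most of the tedium. The infrared gel is quicker, but breaks introduced during extraction could hide a 20 to 30% difference.

1. Spend two weeks piloting fresh, frozen and peroxide-treated sperm. If the nuclei stay compact, add DTT and proteinase K to the lysis.
2. Split each male's milt across all three cryoprotectants if you can, keeping a fresh control, and standardize thawing.
3. Run duplicate, coded gels over four weeks, including all treatments and a reference straw from one pooled batch in every run. Start with 20 minutes of unwinding above pH 13, then 10 to 20 minutes at about 0.8 V/cm, all at 4°C.
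4. Score percent tail DNA in 100 cells per sample, and analyze sample medians with male as a random effect.

Fix the slides in ethanol and dry them so you can image later. Record motility and viability at thawing too, since the treatment with the least DNA damage may not give the most functional sperm.

If imaging is still too slow, switch to flow cytometric TUNEL on fixed samples, but get a quote first, as kits could consume most of your budget.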